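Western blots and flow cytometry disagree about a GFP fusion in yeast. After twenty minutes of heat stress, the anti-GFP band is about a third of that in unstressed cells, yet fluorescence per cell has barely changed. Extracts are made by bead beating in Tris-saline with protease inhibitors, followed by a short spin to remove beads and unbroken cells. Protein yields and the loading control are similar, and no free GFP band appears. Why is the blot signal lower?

Most likely the fusion is being thrown away in your pellet. Heat stress drives many yeast proteins into aggregates or condensates, which can sediment even in a short spin, and your buffer has nothing to dissolve them. GFP often stays folded and fluorescent in these assemblies, so flow cytometry still counts it. A soluble loading control and the total yield would barely change.

To check, take the lysate off the beads before spinning and save a portion as the total. Spin the rest as usual and resuspend the pellet to the volume of its supernatant. Heat the total, supernatant and pellet in SDS sample buffer, and blot equal volumes, since loading equal protein would distort the proportions. Pellet plus supernatant should roughly equal the total. Similar totals with a shift into the stressed pellet would settle it, provided both samples broke equally well. Look at the cells immediately after heating too, as foci would support this and can disperse during recovery.

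For routine measurements, use a denaturing whole-cell extraction. Treat about 2.5 OD units of cells with 0.1 M NaOH for five minutes, pellet, boil for three minutes in 50 µl of sample buffer, and only then clear. If the fusion is a membrane protein, or signal sticks in the wells, use TCA precipitation followed by 8 M urea and 5% SDS at 37 to 65 °C.

If the total still looks low, look for a high molecular weight smear, which would suggest ubiquitin or SUMO modification. Degradation is less likely with steady fluorescence and no free GFP.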